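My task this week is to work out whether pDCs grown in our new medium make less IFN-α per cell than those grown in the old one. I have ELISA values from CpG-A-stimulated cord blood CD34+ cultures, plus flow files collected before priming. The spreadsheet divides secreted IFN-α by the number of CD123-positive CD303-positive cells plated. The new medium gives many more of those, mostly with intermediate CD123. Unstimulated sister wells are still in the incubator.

The answer depends on the denominator. CD123-intermediate cells in these cultures can look CD303-positive through nonspecific binding, probably to CD64, while contributing little IFN-α. Counting them would lower apparent output per pDC by a factor of (high + intermediate)/high. Since that factor differs between media, it could create the entire apparent defect.

The existing files cannot settle this. Fluorescence-minus-one tubes leave out the very antibody in question, and the binding can withstand a standard Fc block. I need the sister wells.

1. From each medium I will prepare five aliquots: unblocked, standard block, purified human IgG, TruStain FcX, and IgG plus FcX. I expect the last to erase most false CD303 while sparing the real stain. If our conjugate is a cyanine tandem, I will also try IgG plus monocyte blocker.
2. I will use 2.5 µL per blocker in 50 µL altogether, adjusting IgG by titration, wait 15 minutes at room temperature, and add antibodies directly.
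3. After gating live, lineage-negative, CD11c-negative events, I will compare CD303 intensity and positive fraction at each CD123 level, choosing the block that best clears intermediate cells without dimming high cells.
4. Intermediate cells that lose staining will be recorded as CD303-negative. Any stubborn signal needs a CLEC4C mRNA check on sorted fractions.
5. I will recalculate output as total secreted IFN-α divided by plated CD123-high cells retaining CD303. If the sister wells have aged appreciably, I will repeat the count and stimulation together. Until then, the old denominator is unverified.

That figure is only an average, since most CD123-high cells may not respond. To see which cells do, I can prime for 24 hours with IFN-β and IFN-γ, then stain intracellular IFN-α after 5–12 hours of CpG-A. Activation can lower CD123, so counts must come from unstimulated cells. The blocking evidence covers just one protocol, which is why I am checking both media.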